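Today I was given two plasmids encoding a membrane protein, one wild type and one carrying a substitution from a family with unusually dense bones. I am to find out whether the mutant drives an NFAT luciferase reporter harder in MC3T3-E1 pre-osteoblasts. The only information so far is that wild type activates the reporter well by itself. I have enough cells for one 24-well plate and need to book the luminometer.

Since wild type is already active, an overnight incubation could bring both constructs to the response ceiling and erase a roughly threefold gap. Indirect signaling doesn't oblige me to wait. I'll add the mix at eight, with 100 ng each of effector and reporter per well, and harvest at five, 9 hours later. I'll express each signal relative to empty vector, take mutant over wild type, and blot parallel wells for equal expression. This window rests on little evidence, so if the signals barely clear the control, my next harvest will be somewhat later.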